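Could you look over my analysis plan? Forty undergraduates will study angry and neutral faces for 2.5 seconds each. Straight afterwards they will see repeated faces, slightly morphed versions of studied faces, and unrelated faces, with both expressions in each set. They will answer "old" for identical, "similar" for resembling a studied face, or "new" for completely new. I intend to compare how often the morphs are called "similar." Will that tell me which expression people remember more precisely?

Score the morphs in two ways before you rank the expressions. For each participant and expression, with P meaning the proportion of trials, calculate:

- The "similar" score is P(similar | morph) − P(similar | unrelated).
- The "new" score is P(new | morph) − P(new | repeat).

In young adults tested immediately on scenes, the first score favors emotional pictures and the second favors neutral ones, although ordinary recognition barely differs. Neither has been established as the better measure, and whether faces behave this way is unsettled. If they do, your plan would declare angry faces the winner, while the same answers scored the other way would favor neutral faces. Checking costs you no extra trials.

Also report recognition, P(old | repeat) − P(old | unrelated), and every response proportion. If the two rankings agree, report both and proceed. If they conflict, write that the result depends on scoring. The first thing to try then is having fresh participants choose between each studied face and its own morph. Name no winner until you have that independent evidence.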